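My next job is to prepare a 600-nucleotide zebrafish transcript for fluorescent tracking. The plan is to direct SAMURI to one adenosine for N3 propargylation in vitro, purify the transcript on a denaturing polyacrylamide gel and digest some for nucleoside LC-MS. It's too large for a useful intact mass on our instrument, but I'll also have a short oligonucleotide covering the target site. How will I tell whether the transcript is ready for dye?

I mustn't let everything hang on m/z 306.12. Short RNAs modified this way go from +38 Da when fresh to +28 Da after a gel, and they still click. Their digests give m/z 296.13, hidden beneath guanosine in the ultraviolet trace. That behaviour isn't established for long transcripts, so I'll check for it by extracting both ions, with an unmodified digest as background.

I'll also modify the short oligonucleotide and weigh it at one hour and after purification. If it reads +28 Da, I'll try biotin azide and compare clicked with unclicked product on a gel.

Is this sure to work for the transcript? No. The oligonucleotide can't prove what the long RNA does, and one modified nucleoside in 600 may give a faint signal. A biotin shift would also be hard to see at that length. I'll therefore click a little transcript with the fluorescent azide, treating unmodified transcript identically. If only the modified RNA gives a fluorescent band, I'll label the rest, whichever ion turns up.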